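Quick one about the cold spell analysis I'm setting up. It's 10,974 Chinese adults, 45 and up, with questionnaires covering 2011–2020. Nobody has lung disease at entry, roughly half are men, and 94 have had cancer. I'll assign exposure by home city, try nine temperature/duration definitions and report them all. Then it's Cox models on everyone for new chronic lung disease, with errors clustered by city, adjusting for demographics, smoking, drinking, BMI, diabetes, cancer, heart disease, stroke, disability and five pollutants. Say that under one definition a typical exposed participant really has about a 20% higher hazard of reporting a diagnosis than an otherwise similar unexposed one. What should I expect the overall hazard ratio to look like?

Because exposure is assigned by city, exposed and unexposed participants may also differ in heating, household fuel and access to diagnosis. Uniform underdiagnosis is no problem here, since the stated effect already concerns reported diagnoses, but regional differences would not automatically cancel. To erase the effect, however, a factor raising the hazard by half would need to be roughly 40 to 50 percentage points more common among the unexposed after adjustment. A smaller shift is plausible, but nothing given suggests an imbalance that large.

A second question is whether the pooled estimate represents the typical participant. People with cancer might respond differently, but 94 people make up under 1% of the cohort. Even a hazard ratio of 3 among them would move the overall figure by only a few hundredths, assuming broadly similar baseline risk.

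Diagnosis dates from questionnaires are also coarse. Provided both groups share the same survey schedule and only a small fraction are diagnosed per interval, this should distort the ratio very little when ties are handled appropriately.

The overall hazard ratio under that definition should therefore be about 1.2. Its precision depends on the number of events and the variation between cities. As a rough illustration, 1,000 to 1,500 events with balanced exposure and moderate clustering would give a 95% interval of around 1.0 to 1.4, so significance could be borderline. The other eight definitions classify people differently and need not give the same value.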